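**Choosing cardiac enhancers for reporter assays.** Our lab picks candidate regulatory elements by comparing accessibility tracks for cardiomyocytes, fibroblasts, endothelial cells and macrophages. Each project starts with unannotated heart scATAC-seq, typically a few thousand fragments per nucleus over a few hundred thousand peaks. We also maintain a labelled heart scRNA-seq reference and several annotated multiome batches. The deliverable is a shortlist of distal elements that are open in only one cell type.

With so many more peaks than fragments, each nucleus's profile is almost entirely zeros. An enhancer project invites using peaks throughout, but they can give poorer labels, and mislabelled nuclei contaminate the tracks.

1. **Annotate from gene activity.** Total the fragments in each gene body and 2 kb upstream. This is the key step, because denser counts appear to help classification more than distal detail does.
2. **Match gene coordinates and normalization between multiome and query.** A model learned on one must apply to the other.
3. **Run Seurat bridge integration with the multiome's ATAC reduction computed from gene activity.** Project the query into it. The paired nuclei still supply the measured link to expression.
4. **Repeat with peaks as a control.** Use each multiome batch to predict the others from ATAC, and compare mean per-type error on shared categories. Keep the better input, since the advantage is unconfirmed in heart.
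5. **Return to peaks for the shortlist.** Merge fragments by assigned type, call peaks and compare types, because gene totals cannot resolve individual enhancers.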